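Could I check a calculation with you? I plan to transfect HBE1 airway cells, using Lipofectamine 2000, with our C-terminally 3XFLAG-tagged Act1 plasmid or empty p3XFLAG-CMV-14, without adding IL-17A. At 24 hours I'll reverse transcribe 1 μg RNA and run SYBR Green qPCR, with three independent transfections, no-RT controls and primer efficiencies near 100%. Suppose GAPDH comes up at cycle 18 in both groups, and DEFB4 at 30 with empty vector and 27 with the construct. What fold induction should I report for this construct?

Your empty-vector ΔCt is 30 − 18 = 12, and the construct's is 27 − 18 = 9, giving a ΔΔCt of −3. With efficiencies near 100%, each cycle represents a doubling, and the unchanged GAPDH at equal RNA input gives no reason to doubt the normalisation.

One question is whether the C-terminal tag changes how Act1 behaves. It could alter the protein's stability or interactions, so untagged Act1 might give a somewhat different value. But 3XFLAG is small, and it is much more likely to preserve or modestly weaken activity than to create an ability to induce DEFB4. Act1 is the adaptor for IL-17 receptor signalling, and overexpressing it can plausibly drive that pathway without ligand. In any case, you are asking about this construct, so any influence of the tag is part of what you are measuring.

Lipofectamine and plasmid DNA can also stimulate innate genes in airway cells. Both groups receive them, however, so at matched DNA amounts and comparable preparation quality, that background is unlikely to explain a three-cycle difference. A baseline Ct of 30 is normally quantifiable, given clean no-RT controls and a single melt peak.

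I would report about 8-fold induction of DEFB4 mRNA (2³) by Act1-3XFLAG relative to empty vector, normalised to GAPDH, in HBE1 cells 24 hours after transfection without added IL-17A. That is the average across the whole culture, including untransfected cells, and it needs no correction for transfection efficiency.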